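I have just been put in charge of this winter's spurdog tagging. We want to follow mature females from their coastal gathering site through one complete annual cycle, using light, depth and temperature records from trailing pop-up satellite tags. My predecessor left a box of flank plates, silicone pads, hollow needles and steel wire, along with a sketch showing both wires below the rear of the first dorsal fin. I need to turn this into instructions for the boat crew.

My first concern is what will bear the load for twelve months. In the sketch it is only thin muscle, and wires can inch through that until the harness drops off. I would risk losing tags six or seven months in, before any return journey.

I will therefore redraw the plates farther forward, with the front holes over the base of the first dorsal spine. My instinct was to stay away from the spine, but the cartilage where it starts is the anchor I need.

The crew's instructions will be to take the front needle straight across through that cartilage, which feels firmer than muscle, while missing the hard spine and the vertebrae below. The back needle follows in parallel through muscle, one hole spacing away. They then feed the wires, secure the plates over the pads and keep the loop just long enough to clear the fin.

I cannot quote them an established depth, so we will dissect an adult carcass together beforehand. Since the supporting evidence is slim, I will also request photographs of the wires on every recapture.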